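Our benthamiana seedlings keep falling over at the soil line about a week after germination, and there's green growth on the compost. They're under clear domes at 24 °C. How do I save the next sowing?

Take the domes off as soon as the seedlings emerge, and keep the compost drier. This is almost certainly damping off, usually caused by Pythium or Rhizoctonia. The green growth is algae, which doesn't attack seedlings but shows that the surface is staying too wet. Your 24 °C is fine.

1. Discard the affected pots and their compost, as collapsed seedlings won't recover. Wash trays, domes and the shelf, treat with a one in ten dilution of household bleach for at least ten minutes, and rinse. Replace any capillary matting.

2. Use a fresh bag of seed compost with about a quarter perlite, in pots that drain freely. Moisten it until it feels like a wrung-out sponge, and don't pack it down.

3. Sow thinly on the surface, because the disease spreads quickly between crowded seedlings. Mixing the seed with dry sand helps. Use several small pots in separate trays so that one outbreak can't take everything.

4. Open the vents at the first sign of germination, usually after three to five days, and remove the domes over the next two days.

5. Water from below when the surface begins to dry and the pots feel lighter, then tip away what remains after 15 to 20 minutes. Check daily, since tiny seedlings dry out quickly once uncovered.

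6. Provide gentle air movement and good light, around 100 to 150 µmol per square metre per second for 16 hours. Hold off feeding until true leaves appear, and handle seedlings by a leaf when transplanting at about two weeks.

If you see small black flies, add yellow sticky traps and a Bti or Steinernema feltiae drench, because fungus gnats damage roots and spread these pathogens.

Should the next batch still collapse, germinate surface-sterilised seed on half-strength MS agar and transplant at 10 to 14 days, covering for just the first two or three days. Sowing a backup batch a week after the first will protect your schedule.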